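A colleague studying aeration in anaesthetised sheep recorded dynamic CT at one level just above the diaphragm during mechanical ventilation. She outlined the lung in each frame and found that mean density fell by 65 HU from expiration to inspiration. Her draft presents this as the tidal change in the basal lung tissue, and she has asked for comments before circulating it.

The number describes a plane through which tissue moves. Inspiration brings in lung from a few millimetres cranially, and the bias depends on that neighbour's density. One might expect it to be better aerated. In pigs, however, density at this level climbs towards the hila by roughly 3 HU/mm, so movement makes the fall look smaller. That pattern is not consistent across laboratories, and she must establish its sign and size in sheep.

She should record three adjacent slices simultaneously during ventilation, remove large vessels and bronchi consistently, and regress inspiratory density on position. The slope is g, counted positive when density rises cranially. Deformable registration of expiratory to inspiratory volumes gives the mean caudal displacement d.

Her estimate then becomes −65 − g × d. If g were 2 HU/mm and d were 5 mm, it would be −75 HU, whereas a negative gradient would shrink the fall. This adjustment lacks direct validation, so she should compare it with the difference between tracked-tissue and fixed-plane changes in the volumes. Meanwhile, the draft should say "fixed-plane change".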